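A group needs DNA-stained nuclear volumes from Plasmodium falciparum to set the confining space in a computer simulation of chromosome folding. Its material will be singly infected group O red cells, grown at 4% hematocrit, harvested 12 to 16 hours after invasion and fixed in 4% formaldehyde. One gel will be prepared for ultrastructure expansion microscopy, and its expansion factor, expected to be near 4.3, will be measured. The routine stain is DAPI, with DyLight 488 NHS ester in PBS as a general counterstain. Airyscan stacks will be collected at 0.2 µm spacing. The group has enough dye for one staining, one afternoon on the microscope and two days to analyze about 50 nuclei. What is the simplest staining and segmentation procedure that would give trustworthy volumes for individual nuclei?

The simple route is to threshold DAPI in three dimensions and divide by the cube of the expansion factor. At 12 to 16 hours, each parasite should have one unreplicated nucleus, and the host cell has none, so touching nuclei are no concern. The AT-rich genome suits DAPI, and organellar DNA should form small, separable spots.

Sampling is also adequate. A nucleus about 1 µm wide becomes 4.3 µm, spanning 4.3/0.2, or about 21, slices. Outlining the counterstain would add little, since it labels protein, including any retained hemoglobin, and does not define the DNA boundary.

The weaker assumption is that DAPI stays bright, as it does in mounted cells. Here the DNA is diluted by 4.3³, or about 80-fold, and the gel, which shrinks in PBS, must be re-expanded through water washes. The NHS dye is attached covalently, but DAPI is not, so it could leach out during washing and imaging. Dim edges would then make volumes depend on the threshold, and you cannot restain. Imaging in PBS would sacrifice expansion, whereas dilute DAPI in water adds negligible salt.

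I would therefore stain with the NHS ester in PBS, wash and expand fully in water, and apply your DAPI last, at about 1 µg/mL in water, leaving the gel moist with that solution. Measure the expansion factor in this final state. Use a water-immersion objective, because oil could stretch the axial scale.

Identify parasites by the counterstain, crop each nucleus, smooth the DAPI channel lightly, and threshold halfway between local background and the median interior intensity. Keep the largest connected object, fill enclosed holes, inspect the outline, and divide its volume by the measured factor cubed.

I expect usable individual volumes within your two days. I am fairly confident in their relative sizes, but less so in the absolute scale, since chromatin may not expand exactly as the gel does.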